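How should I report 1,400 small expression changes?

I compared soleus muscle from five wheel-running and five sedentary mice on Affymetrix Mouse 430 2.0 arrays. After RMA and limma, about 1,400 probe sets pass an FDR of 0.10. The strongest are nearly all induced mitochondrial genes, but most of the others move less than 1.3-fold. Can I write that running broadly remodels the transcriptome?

Not yet. RMA can leave intensity-dependent skew, especially when regulation runs mostly one way, and that could explain most of your modest hits. Plot the difference between group mean log2 values (M) against their average (A). If the bulk bends away from zero, select one rank-invariant set: over four rounds, discard the probe sets whose ranks vary most across all arrays, re-ranking each time, until 5,000 remain. Using only these, fit a lowess M-versus-A curve for each array against the across-array trimmed mean. Subtract it from all that array's values, retest, and compare lists.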